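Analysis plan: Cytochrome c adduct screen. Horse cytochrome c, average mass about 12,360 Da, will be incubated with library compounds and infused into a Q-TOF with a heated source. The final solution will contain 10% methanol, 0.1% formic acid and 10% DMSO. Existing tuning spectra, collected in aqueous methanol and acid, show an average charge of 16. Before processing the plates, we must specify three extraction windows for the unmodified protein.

A protein's charge envelope depends on the solvent sprayed, and 5–15% DMSO can move it to lower charge even after acid unfolding. We will therefore assume neither that the tuning windows transfer nor that DMSO's low volatility will raise charge.

Our provisional centre is 16 × 0.85–0.9, or about 14+. Because evidence across laboratories is inconsistent, the final choice will come from a full-envelope control in the complete 10% DMSO solvent at the screening source settings.

We will report average charge as Σ(zI)/ΣI, with I the intensity at charge z, and retain the three consecutive states with the greatest combined intensity. The set must contain the tallest peak and be no weaker than either set displaced by one charge.

Window centres will follow m/z = M/z + 1.007, with the covalently bound heme included in M. For 13+ to 15+, these are 951.8, 883.9 and 825.0. Weaker high-charge peaks alone will not be scored as suppression. After flushing, we will repeat the DMSO-free control to detect carryover.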